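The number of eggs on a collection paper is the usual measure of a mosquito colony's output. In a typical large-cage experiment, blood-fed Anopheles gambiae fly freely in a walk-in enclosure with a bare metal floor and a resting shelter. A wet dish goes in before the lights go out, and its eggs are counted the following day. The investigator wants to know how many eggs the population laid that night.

Let D be the eggs laid in the dish and F those laid on the floor. Production is D + F, and the capture fraction is c = D/(D + F). The paper measures production only when c is near one.

A 16 cm dish covers about 0.02 m², well under one percent of a typical walk-in floor. In darkness, females often lay on the surrounding metal, probably mistaking it for water. Thus c falls, and D understates production even in a thriving colony.

To raise c, the dish must be easy to find during laying. Uniform twilight does not single it out, and a dark backing card offers little contrast without light. It follows that you should place the dish near the shelter and keep a dim lamp pointed at it all night.

This mechanism is untested, so measure c yourself. Clean marked floor patches beforehand, then estimate F as their morning egg count multiplied by floor area divided by total patch area. Alternate lamp settings, including off, across comparable nights, and adopt the faintest that keeps c high.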